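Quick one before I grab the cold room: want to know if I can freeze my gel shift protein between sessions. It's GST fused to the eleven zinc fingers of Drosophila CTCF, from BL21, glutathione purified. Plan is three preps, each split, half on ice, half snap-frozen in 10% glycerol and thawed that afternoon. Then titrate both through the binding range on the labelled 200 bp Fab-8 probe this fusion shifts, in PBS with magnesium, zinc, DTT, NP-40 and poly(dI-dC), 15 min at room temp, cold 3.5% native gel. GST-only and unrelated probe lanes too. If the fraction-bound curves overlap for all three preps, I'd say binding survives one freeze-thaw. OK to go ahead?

The main way a freezing test like this could mislead is by using so much protein that the probe shifts completely even after much of the activity is lost. Titrating through the binding range deals with that, because a substantial loss of active protein should move the frozen curve towards higher concentrations. Splitting each prep also keeps differences in purification quality out of the comparison.

Eleven zinc fingers give plenty of opportunity for cysteine oxidation or zinc loss, and phosphate can reduce the available zinc. However, the fusion already shifts this probe, and both halves meet the same binding buffer. The zinc and DTT might repair slight freezing damage, but they will be present in your real assays too, so that wouldn't undermine the practical answer.

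Glycerol carried over from the frozen half could affect binding slightly, but it is diluted into the reaction and is unlikely to cancel a real loss across the whole curve in three preps. GST dimerisation can strengthen apparent binding, but it applies to both halves, and you aren't claiming an intrinsic affinity. The GST-only lanes, unrelated probe and poly(dI-dC) cover binding by the tag and general stickiness.

Thawing that afternoon tests the freeze-thaw itself while giving the half on ice little time to deteriorate. It doesn't measure ageing over weeks in the freezer, but your conclusion is worded for one cycle, which is what you are testing.

Go ahead as planned. If the curves overlap through their rising portions for all three preps, I'd be confident that the risk of one freeze-thaw meaningfully reducing binding under your assay conditions is low.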